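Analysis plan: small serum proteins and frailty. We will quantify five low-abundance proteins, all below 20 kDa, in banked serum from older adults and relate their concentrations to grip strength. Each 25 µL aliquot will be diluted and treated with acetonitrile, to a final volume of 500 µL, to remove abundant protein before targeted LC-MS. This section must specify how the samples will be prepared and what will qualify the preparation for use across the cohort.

A quick pass based on albumin removal alone could approve extracts that have lost the analytes. At this twentyfold dilution, PBS or 50 mM phosphate at pH 7.5 eliminates the solvent range in which abundant proteins precipitate while small markers mostly remain soluble. Water provides that range at 60–65% acetonitrile and will be our diluent.

Each aliquot will receive 175 µL water and 300 µL acetonitrile, stand for 1 hour at 20 °C, and be centrifuged for 10 minutes at 12,000 × g. We expect the major abundant proteins to fall by about 95% on average.

Because individual analytes may differ, qualification will use pooled serum spiked with all five intact proteins. Water, PBS and 140 mM NaCl will be run in parallel. Dried pellets and supernatants will be taken up in one common buffer and assayed for each analyte and albumin. Loss under all three conditions will trigger a screen of 45–70% acetonitrile in water.

Cohort processing will begin after qualification, using water unless an alternative equals it on both recovery and depletion.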